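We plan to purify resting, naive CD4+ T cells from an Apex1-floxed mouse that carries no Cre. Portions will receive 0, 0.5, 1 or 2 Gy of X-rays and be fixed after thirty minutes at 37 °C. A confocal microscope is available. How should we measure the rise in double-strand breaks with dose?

The standard marker, γH2A.X, is written by cellular enzymes, so it can mislead when a treatment removes a step leading to it. Deleting Apex1 can lower the strong staining of dividing T cells even as abasic sites and apoptosis rise, probably in part because those sites go uncut. Reports are mixed, so such knockouts need the direction checked and their lesions measured separately.

Without Cre, however, the gene remains intact. These are also resting cells with little background, and X-rays break DNA directly.

Use ordinary γH2A.X staining. Count foci through the depth of about a hundred nuclei per dose, with identical settings, and subtract the unirradiated mean. Expect the count to rise roughly in proportion to dose.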